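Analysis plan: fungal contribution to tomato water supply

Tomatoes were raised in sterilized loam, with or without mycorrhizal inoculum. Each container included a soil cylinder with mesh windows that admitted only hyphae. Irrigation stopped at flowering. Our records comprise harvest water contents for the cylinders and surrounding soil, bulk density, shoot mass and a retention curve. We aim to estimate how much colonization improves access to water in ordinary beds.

Water remaining behind mesh reflects the interface's resistance as well as uptake. Drying loam can disconnect from mesh, so a raw treatment difference may credit hyphae for flow that a bed would permit anyway.

We will therefore prepare replicate fungus-free cores, 5 cm tall, at container density, with and without mesh at mid-height. These will be saturated, dried from the top and weighed twice daily, with tensiometers 1.25 cm either side of the midplane. Greater potential differences with mesh at comparable flux will indicate obstruction.

Each container's own outside moisture will be converted to potential and matched to the upper sensor. The associated lower readings, converted back, will give two predicted cylinder moistures. Values beyond sensor range will be flagged.

Our primary comparison will test both treatments against both predictions, considering replicate uncertainty, plant size, distance and drying rate. Provided controls fit the mesh prediction, only colonized cylinders drier than the no-mesh prediction will suggest additional benefit.

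Evidence for this barrier covers few soils. If mesh has no effect throughout our drying range, we will omit the correction.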